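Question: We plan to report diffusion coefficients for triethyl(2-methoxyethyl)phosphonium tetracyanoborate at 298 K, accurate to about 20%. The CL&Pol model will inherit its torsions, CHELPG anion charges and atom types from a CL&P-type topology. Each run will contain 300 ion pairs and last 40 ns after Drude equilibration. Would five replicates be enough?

Best answer: All five would share charges fitted from outside to atoms deep within an ion. Those values are weakly constrained, and induced dipoles probably exaggerate their errors, which no averaging removes. For your anion's boron and carbons that explanation is tentative, but the outcome is known for related phosphonium salts: CHELPG plus Drudes gives aggregated anions and diffusion roughly four to seven times too low, even if the parent model looks fine. You could well have tight error bars around the wrong number.

First substitute atomic dipole moment corrected Hirshfeld (ADCH) charges, available in Multiwfn. Average equivalent atoms, keep the total at −1, and regenerate the Drudes. Verify that only cation–anion Lennard-Jones well depths are scaled, or diffusion can overshoot ten- to twentyfold. Check a pilot for anion clustering and against experimental density and diffusion, then run your five, adding more if their scatter requires it.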